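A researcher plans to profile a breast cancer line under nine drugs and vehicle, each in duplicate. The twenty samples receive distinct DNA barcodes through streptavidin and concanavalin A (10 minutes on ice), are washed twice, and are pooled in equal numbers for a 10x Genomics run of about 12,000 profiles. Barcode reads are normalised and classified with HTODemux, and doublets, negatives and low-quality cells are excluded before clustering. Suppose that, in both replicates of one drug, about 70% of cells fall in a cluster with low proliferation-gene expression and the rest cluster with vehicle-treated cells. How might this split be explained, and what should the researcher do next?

The split most likely reflects a heterogeneous response: about 70% of cells have reduced their proliferation programme, while the rest have escaped or not yet responded. The researcher should compare these groups for cell-cycle phase and drug-target expression, then run a dose and time course with EdU labelling. Washout and rechallenge would help distinguish a transient state from stable resistance.

Could the vehicle-like cells be doublets that escaped detection because one barcode was weak? At 12,000 profiles, roughly 10% of droplets with cells will be doublets. With twenty equal samples, about 95% of those carry two different barcodes, and HTODemux should remove most. Even missing every one would not supply 30% of this drug's profiles, and the realistic residue is a few percent. Agreement between separately barcoded replicates also argues against one poor tag.

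With roughly 500 usable cells per replicate, about 150 are vehicle-like in each. That is a substantial, reproducible population, plausibly explained by cell-cycle position at exposure, differing drug uptake or a less sensitive subclone.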